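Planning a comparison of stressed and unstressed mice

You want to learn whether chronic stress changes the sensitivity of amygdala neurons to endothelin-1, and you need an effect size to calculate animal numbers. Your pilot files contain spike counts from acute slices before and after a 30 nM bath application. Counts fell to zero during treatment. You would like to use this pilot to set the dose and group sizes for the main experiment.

The usual approach is to take a near-maximal dose and plan around its large effect, but here that effect may come from blood vessels. Endothelin-1 contracts them even in cut tissue. Once the bath reaches 1 nM, recordings deteriorate and action potentials are lost, probably through movement of the slice. Your zeros could lead you to order too few mice, and both groups might go silent regardless of their neuronal sensitivity.

Extra controls will not repair these files. Vehicle does not reproduce the contraction, while receptor blockers prevent it along with any neuronal action. Replace the pilot as follows.

1. Move down to picomolar doses. From a serially diluted 100 nM solution, pipette 25 µL into 50 mL of recording solution for 50 pM, 50 µL for 100 pM, or 100 µL for 200 pM.
2. Give each dose its own unexposed slice. Compare images of a large neighboring vessel taken before and during perfusion, and go lower if it tightens or the field drifts.
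3. Fix the working dose at the highest level that causes no vascular change and holds series resistance within 15% of its starting value for 30 minutes. Anticipate roughly 200 pM, and confirm that it passes in both groups.
4. Collect new firing rates and threshold currents with 500 ms pulses spanning 0 to 500 pA. Run vehicle on the same schedule, and verify that treated cells can still fire.
5. Check receptor dependence at this dose. If you use 2 nM BQ-788, also apply it alone, as it can increase firing.
6. Calculate animal numbers from the new between-animal variability and the smallest group difference that matters to you.

If the effect is small, resist enlarging it with a constricting dose. Little evidence defines the exact boundary, and concentrations between 200 pM and 1 nM remain unmapped, so rely on your own images.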